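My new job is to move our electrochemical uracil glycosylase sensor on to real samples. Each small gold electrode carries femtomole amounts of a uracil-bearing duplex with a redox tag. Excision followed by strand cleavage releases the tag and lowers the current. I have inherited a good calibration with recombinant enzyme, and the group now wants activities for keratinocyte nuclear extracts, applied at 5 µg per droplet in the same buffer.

What will be in the droplet that wasn't there during calibration? There will be plenty of DNA-binding protein, with little to bind except my probe. If it covers the uracil, the current will stay high and I'll call an active sample inactive. Loading more would probably make matters worse, and I can't count on albumin or moderate salt for protection.

So the buffer needs competitor DNA before any extract touches an electrode. I'll try herring sperm DNA at 1 µg/ml and at concentrations on either side, all with 5 µg of extract. I want the smallest amount that gives maximal tag loss while leaving the recombinant response unchanged. That amount goes into calibrators and unknowns alike.

I'll report values only where halving the extract halves the calculated activity. If activity per microgram sags at higher loads, I'll follow the extract with excess pure glycosylase before cleaving. A smaller response than on an electrode that never saw extract would point to blocked access.

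The rough limit of 0.5 µg without competitor comes from plates, so my electrodes may differ.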